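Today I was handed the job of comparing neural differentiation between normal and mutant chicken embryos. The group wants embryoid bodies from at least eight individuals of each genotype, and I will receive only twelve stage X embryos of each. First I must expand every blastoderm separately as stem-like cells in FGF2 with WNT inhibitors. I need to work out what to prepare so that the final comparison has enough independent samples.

The obvious move is to thaw our primary mouse embryonic fibroblasts, but that would probably leave me one or two cultures per genotype. Chicken cells mostly differentiate on them in this medium, even with two inhibitors. I will use inactivated STO feeders, which should give colonies from most embryos, with IWR-1 plus XAV-939 and 4 ng/mL FGF2. Support for this comes from a single breed, so I will rehearse on spare eggs. I must also start the embryoid bodies early, as I can count on only a few passages.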